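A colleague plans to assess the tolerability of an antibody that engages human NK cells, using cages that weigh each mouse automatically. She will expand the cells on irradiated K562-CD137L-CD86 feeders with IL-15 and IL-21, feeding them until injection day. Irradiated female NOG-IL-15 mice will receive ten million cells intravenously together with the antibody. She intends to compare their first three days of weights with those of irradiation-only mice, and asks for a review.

A hasty reading would blame the antibody for weight loss that the cells can cause alone. Taken straight from this culture, NK cells make these mice lose weight transiently at 24–48 hours, drastically with some donors. Irradiation worsens the loss, and her controls cannot separate cells from antibody.

The main change belongs in the flask. She should wash the cells and culture them without any cytokines, including IL-15, for the final 2–4 days, starting with two and treating all donors alike. This prevents the loss while preserving engraftment and antibody-dependent antitumour activity. How much the wash itself contributes is unsettled, so she needs both steps. She should also add a group given cells without antibody.

Because results differ between labs, she should first split one culture two days before harvest, wash both halves and return cytokines to just one. She can then inject equal viable doses and follow weight and blood engraftment beside irradiation-only mice. Unless resting fails there, she should test the antibody with rested cells.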